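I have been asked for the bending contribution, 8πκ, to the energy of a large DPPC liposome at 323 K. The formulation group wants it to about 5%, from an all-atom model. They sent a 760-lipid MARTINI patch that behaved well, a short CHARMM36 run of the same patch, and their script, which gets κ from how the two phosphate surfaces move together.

The energy inherits κ's error, so box size comes first. Leaflets decouple near qd = 0.82 nm⁻¹ in CHARMM36, against 1.1 in MARTINI. Below 0.9qd, this patch now has only two wavevector magnitudes, and extra time adds none. I need at least four to fit κ, the tilt modulus κθ and qd to the leaflet cross-spectrum C for box side L:

L²q⁴C/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

I'll use about 1,800 lipids and budget a microsecond or more. That size has limited support, so I'll recount with my fitted qd before reporting the energy.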